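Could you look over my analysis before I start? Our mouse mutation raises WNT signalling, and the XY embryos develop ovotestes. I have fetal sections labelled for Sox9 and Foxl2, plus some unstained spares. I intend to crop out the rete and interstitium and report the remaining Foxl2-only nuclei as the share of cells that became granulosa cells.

Foxl2 also labels feminised supporting-like cells, which can become abundant in ovotestes and seem to reach beyond the rete. Cropping would therefore probably leave your figure too high. Add Pax8 when you stain the spares, and count anything above negative-control background, since the most Foxl2-rich of these cells are dimmest for Pax8. Give Foxl2-positive, Sox9-negative cells as a percentage of gonadal somatic cells, both with and without the Pax8-positive ones. Even the stricter count is tentative, because this staining is unvalidated and no known marker is decisive. Confirm proportions with single-cell transcriptomes.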